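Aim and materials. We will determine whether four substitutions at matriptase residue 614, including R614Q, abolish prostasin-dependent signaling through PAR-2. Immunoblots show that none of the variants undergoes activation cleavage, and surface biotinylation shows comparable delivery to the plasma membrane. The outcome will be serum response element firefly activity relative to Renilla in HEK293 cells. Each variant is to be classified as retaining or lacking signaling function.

Most investigators would begin by adding purified soluble prostasin. We will not classify variants that way, because it stimulates cells with wildtype matriptase while missing functional zymogen. Comparable surface levels offer no protection against this error.

The primary analysis will use cotransfected, catalytically active prostasin with its anchoring signal intact. Wells will receive prostasin, matriptase, HAI-1 and PAR-2 plasmids at 100 ng each, with 50 ng of firefly and 20 ng of Renilla reporter. All variants, wildtype, S805A and a no-matriptase control will be crossed with active prostasin, S238A prostasin and empty vector. The endpoint is firefly/Renilla divided by the no-matriptase value under the same prostasin condition.

A run will qualify only if wildtype and R614Q both respond, as they should to a similar degree, while inactive and single-protease controls remain near background. Modest induction will be confirmed by release of alkaline phosphatase from tagged PAR-2.

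A positive variant will indicate that cleavage is dispensable in this overexpression system. We will draw no conclusion about which protease cuts the receptor.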